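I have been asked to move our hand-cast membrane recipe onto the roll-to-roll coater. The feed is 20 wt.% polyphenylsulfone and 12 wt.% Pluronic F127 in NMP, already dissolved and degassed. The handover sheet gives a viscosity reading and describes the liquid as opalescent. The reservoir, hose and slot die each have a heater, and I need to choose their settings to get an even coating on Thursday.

My instinct is to warm everything, but this feed is two-phase from 20 °C until the solvent boils, so no heater setting will clear it. I will chill the sealed container to about −16 °C, trying overnight first, and let it come back only to room temperature. That should give a clear, metastable liquid, usable because it separates again slowly. All three heaters will stay off, and I will coat promptly. Since the working time is unknown, I will first check that a treated sample stays transparent for a whole run's duration.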